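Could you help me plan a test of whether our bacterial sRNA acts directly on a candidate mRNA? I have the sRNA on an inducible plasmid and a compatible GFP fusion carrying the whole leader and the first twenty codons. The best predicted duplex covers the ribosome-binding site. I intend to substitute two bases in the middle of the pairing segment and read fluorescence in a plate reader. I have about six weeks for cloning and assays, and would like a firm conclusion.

Most people would make the complementary change at the best site and see whether the mutant sRNA represses it. Start there, but do not treat failure as a verdict. With one plasmid-overexpressed OxyS mutant, E. coli nusG translational reporters need changes at two sites, and either change alone leaves some wild-type repression. This is probably because the same sRNA bases pair at both. It may not apply to your pair, but checking costs only two extra reporters.

1. Assay the unaltered and top-site reporters with empty vector, wild-type sRNA and mutant sRNA.

2. Calculate fold repression as background-corrected fluorescence per cell density with empty vector, divided by the same measure with sRNA. Use each reporter's own baseline, because leader mutations can alter expression.

3. Look for a switch, in which the unaltered reporter responds only to wild-type and the altered one only to the mutant. If you see it, you have shown pairing and can stop.

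4. If rescue fails, check the mutant sRNA by northern blot. Redesign it if it does not accumulate, since no target change can rescue a missing RNA.

5. If it accumulates, search the nearby mRNA for another match to the original sequence of the segment you mutated. Include the region upstream of the ribosome-binding site. This is the step that guards against wrongly discarding the target.

6. If you find a match, build one reporter compensated there alone and another compensated at both sites.

7. Assay all four reporters with all three plasmids, giving twelve combinations, in replicate cultures.

If there is no second match or nothing switches, pairing is unresolved. Examine sRNA levels, leader folding and indirect regulation, and try a different compensatory pair at the top site. A switch confined to the combined reporter does not prove two binding sites, but it does answer your question. If any altered reporter switches, report direct pairing.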